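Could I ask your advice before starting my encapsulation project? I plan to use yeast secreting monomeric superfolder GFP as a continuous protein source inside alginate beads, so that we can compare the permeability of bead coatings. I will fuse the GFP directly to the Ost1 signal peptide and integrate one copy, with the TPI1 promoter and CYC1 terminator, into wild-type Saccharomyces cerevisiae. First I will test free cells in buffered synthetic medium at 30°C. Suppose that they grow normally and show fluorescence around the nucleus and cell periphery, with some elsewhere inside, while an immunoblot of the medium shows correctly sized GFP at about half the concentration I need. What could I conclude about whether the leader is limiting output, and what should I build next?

Fluorescence around the nucleus and cell periphery is the characteristic pattern of yeast ER. Cytosolic GFP would be diffuse, and GFP trapped in the wall would not outline the nucleus. The Ost1 peptide would therefore appear to be delivering protein into the ER. Lysis could also put correctly sized GFP in the medium, although normal growth makes extensive lysis unlikely.

It is tempting to conclude that the leader is adequate and simply add a second copy. However, a leader can affect ER exit as well as entry. Once Ost1 is cleaved, GFP has no export signal and leaves largely by bulk flow. A bright ER fits slow exit, though it could also reflect ordinary transit. The alpha-factor pro region would supply the missing signal by binding the export receptor Erv29.

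A later loss could be nearly invisible. Vps10 can divert folded GFP from the Golgi to the vacuole, where acidity and proteolysis weaken its fluorescence. The remaining internal signal might therefore represent substantial diversion, and faster ER export might partly feed that route. Severe folding stress is less plausible with one copy of a robustly folding protein in healthy cells.

The result would thus show that the leader supports ER entry, without establishing whether it limits output. The next build should be the Ost1 signal peptide followed by the alpha-factor pro region, its Kex2 site and GFP, keeping the promoter, terminator and locus unchanged. Compare both leaders in wild-type and vps10 deletion cells, measuring GFP accumulation in fresh medium per unit biomass. Count only mature-sized GFP, since an uncleaved, glycosylated precursor could cross the coatings differently.

Reaching the required concentration with at least one combination seems more likely than not, although which change will contribute more is uncertain.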